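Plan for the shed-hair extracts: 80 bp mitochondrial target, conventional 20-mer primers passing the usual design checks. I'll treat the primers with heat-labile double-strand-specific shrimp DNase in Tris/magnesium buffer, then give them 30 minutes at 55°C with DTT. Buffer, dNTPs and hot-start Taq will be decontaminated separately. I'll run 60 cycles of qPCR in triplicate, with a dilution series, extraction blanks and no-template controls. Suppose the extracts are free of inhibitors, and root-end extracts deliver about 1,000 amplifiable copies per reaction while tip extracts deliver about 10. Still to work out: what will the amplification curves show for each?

My first question is whether the DNase could eat the primers. It strongly prefers duplex DNA, so they would need to spend appreciable time in stable hairpins or dimers. Ordinary 20-mers that pass design checks form only short, fleeting stems. Primers are also in vast excess, so a small loss would barely move the threshold cycle. I don't expect meaningful damage.

Could surviving DNase attack the template? Thirty minutes at 55°C with DTT should inactivate this heat-labile enzyme, and the initial denaturation will finish any trace before amplicons accumulate.

I also wonder about dropout at ten copies, but the chance of an empty aliquot is only about one in 22,000. Sampling variation is around 30%, or roughly half a cycle.

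So I expect normal sigmoidal curves in all three replicates of both extracts. Root ends should cross threshold tightly at roughly cycles 27 to 30, and tips at roughly 34 to 37 with more scatter. The hundredfold difference gives a gap of about 6.6 cycles at full efficiency, or 7.2 at 90%, with similar slopes and plateaus. Blanks should stay flat or show only sporadic late signals, which I would check for primer-dimer or stray template.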